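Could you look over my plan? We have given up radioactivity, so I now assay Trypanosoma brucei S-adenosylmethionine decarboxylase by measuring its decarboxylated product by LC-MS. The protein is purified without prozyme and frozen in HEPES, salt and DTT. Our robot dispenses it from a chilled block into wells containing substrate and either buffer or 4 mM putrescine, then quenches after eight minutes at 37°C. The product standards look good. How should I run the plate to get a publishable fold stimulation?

Give the enzyme about two hours at 37°C with putrescine before it sees any substrate. Activation appears to build slowly even at millimolar concentrations, so your current program would probably quench while the enzyme was still gaining activity. The mass spectrometer would measure that product accurately, and you would still underestimate stimulation.

Have the robot dispense 20–40 µM enzyme into replicate wells containing buffer or 4 mM putrescine. Seal the plate and warm both sets together, which reportedly leaves basal activity intact. After two hours, add a small volume of warm substrate, keeping putrescine at 4 mM in the treated wells. Quench while product formation is linear. Subtract blanks that received acid before substrate, then divide the treated rate by the control rate.

The two hours rests on a reported observation, and the minimum is unknown. On your first plate, include wells held for 0, 30, 60, 120 and 180 minutes. The treated rates should level off while the controls stay steady. If the controls decline, shorten the hold, since a shrinking denominator exaggerates stimulation.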